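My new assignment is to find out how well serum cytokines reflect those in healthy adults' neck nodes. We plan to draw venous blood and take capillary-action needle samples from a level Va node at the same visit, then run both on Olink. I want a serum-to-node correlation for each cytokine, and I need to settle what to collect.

My instinct is to avoid blood by using pass one, but that would give me weaker, less consistent node profiles. Pass two's first flush does better, and stray blood alone doesn't explain its signal.

Carryover could still inflate a correlation, and undiluted serum can't show its size. I need an identical needle filled completely with each donor's finger-prick blood, then processed like the aspirate. Cytokines that don't exceed it won't count as nodal.

I'll sample each node twice with fresh 23G needles and correlate serum with the second needle's first 1 mL PBS flush.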